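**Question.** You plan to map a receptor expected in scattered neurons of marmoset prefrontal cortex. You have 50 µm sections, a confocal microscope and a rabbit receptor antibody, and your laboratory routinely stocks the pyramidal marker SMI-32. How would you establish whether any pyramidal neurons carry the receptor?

**Model answer.** The claim could rest on a few cells identified by one label. Markers often include types that their validation missed, and a small subset can consist entirely of these. The standard Listeria typing PCR, for instance, suits common strains but gives certain others the bands of the wrong serotype.

In macaques, SMI-32 also labels some large multipolar neurons, probably interneurons. Marmosets may have them too, in which case an interneuron receptor could appear pyramidal.

I would therefore trace double-labelled dendrites to their somata, requiring a pyramidal cell body and a dominant apical dendrite directed toward the pia. I would also stain neighbouring sections for neurogranin, an independent principal-cell marker, with the same receptor antibody and protocol. Until both tests agreed, I would withhold even "putatively pyramidal".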